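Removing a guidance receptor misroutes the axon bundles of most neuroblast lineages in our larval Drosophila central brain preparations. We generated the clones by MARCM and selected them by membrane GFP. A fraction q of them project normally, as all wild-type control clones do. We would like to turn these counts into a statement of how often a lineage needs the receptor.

Green lineages have two origins: recombination, which makes them mutant, and inherited tub-GAL80 silencing, which leaves them heterozygous. Thus 1 − q understates penetrance.

Count neuroblast clones per lobe, including zeros, in matched uninduced siblings (b) and induced larvae (m). Assuming unchanged background, the heterozygous share is f ≈ b/m. If heterozygotes project normally, 1 − q = (1 − f)p, so penetrance is p ≈ (1 − q)/(1 − f). When q approaches f, every mutant may be affected.

Confirm this estimate by staining for the receptor, calling genotypes blind to trajectory, and rescoring receptor-negative clones.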